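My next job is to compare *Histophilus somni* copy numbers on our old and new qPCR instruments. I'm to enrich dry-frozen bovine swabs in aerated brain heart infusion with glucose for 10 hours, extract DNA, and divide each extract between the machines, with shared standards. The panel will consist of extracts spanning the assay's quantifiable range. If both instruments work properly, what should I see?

The single stopping time catches my eye, because anything slow looks scarce when it is counted too soon. Rare sugar-binding phages get missed that way, when selection ends before they have become common enough to pick. And *H. somni* is slow here. It can grow without its textbook CO₂ and supplements, but peaks around 14 hours, after total growth has ended. If I were counting carriers, I'd set the harvest from its own curve in known positives.

To distort this comparison, though, the shortfall would have to differ between instruments. It can't, since both receive the same extract, and every extract in the panel holds enough to measure. I expect agreement within ordinary replicate scatter, and I'll keep the 10-hour harvest.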